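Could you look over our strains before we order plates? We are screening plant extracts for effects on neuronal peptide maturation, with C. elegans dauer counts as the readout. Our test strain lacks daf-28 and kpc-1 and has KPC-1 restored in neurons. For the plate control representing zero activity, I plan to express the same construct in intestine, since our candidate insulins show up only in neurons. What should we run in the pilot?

Use non-transgenic siblings as your zero. Convertases can sometimes rescue from tissues lacking detectable substrate, possibly through secretion, and intestine may suppress dauers as well as neurons or better. That would erase your assay window.

Pilot neuronal, intestinal and muscle lines against their siblings, and compare expression levels. You need your own check because support is slim and labs disagree, with other phenotypes rescuing only from specific neurons for unexplained reasons. Before calling the readout neuronal, remove endogenous kpc-1 separately from neurons and intestine in daf-28 mutants, and see which removal raises dauer counts.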